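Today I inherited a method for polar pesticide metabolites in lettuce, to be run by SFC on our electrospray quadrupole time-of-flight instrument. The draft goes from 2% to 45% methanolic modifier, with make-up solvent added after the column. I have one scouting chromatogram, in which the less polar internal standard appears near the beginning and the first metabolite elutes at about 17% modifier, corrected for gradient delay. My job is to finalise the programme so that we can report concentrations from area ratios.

The usual choice would be to keep 2% so that the standard is well retained, but that sends it into the source in nearly pure CO2. The spray can pulse there despite the make-up flow, leaving areas erratic while retention times look fine. High mass resolution cannot repair fluctuations in the spray.

Every concentration would inherit that noise. With independent errors, the ratio's relative standard deviation (RSD) is about √(RSD(analyte)² + RSD(standard)²), so the noisier peak dominates.

I should let the first metabolite set the start. It needs 17%, so I will try 13%. Support for raising the start is only preliminary, and our interface may behave differently, so I will inject spiked lettuce extract six times each at 2% and 13%. Then I will compare RSDs for the standard's raw area, the metabolite areas and the ratios.

The early metabolites must stay resolved. If the standard merges with the solvent front, or dividing by it worsens precision, I will replace it with one that elutes among the metabolites.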